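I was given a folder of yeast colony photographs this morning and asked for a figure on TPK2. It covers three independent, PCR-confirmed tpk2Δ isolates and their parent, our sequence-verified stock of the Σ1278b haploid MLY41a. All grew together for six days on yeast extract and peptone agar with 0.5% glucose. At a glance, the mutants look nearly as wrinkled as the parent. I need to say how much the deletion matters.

The main thing is to score each isolate against its own parent without knowing which is which. I will have someone code the filenames, grade the wrinkling on a fixed scale, and then see whether the three isolates agree.

Is the parent a sufficient control? It would mislead me if these had been built in MLY40α. That strain has a premature stop in RIM15, which hardly shows by itself but makes losing TPK2 or MGA1 far more damaging to colony structure. I would then be crediting one gene with a double mutant's appearance. These isolates came from verified MLY41a, however, whose RIM15 is intact, so they are true single mutants. Everything is also MATa and haploid, so the somewhat plainer growth of MATα colonies does not enter into it.

I therefore have no reason to rebuild strains or dissect tetrads. If the blind scores bear out my first impression, I will show representative colonies alongside the scores and write that deleting TPK2 has little effect on colony structure in MLY41a under these conditions.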